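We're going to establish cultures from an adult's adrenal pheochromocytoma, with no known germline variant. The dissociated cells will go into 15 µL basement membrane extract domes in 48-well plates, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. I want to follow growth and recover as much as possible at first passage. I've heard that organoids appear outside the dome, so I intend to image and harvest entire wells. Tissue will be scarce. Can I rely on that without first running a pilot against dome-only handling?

Yes. Yours is the kind of first plating in which organoids are expected outside the matrix, and whole-well handling covers them wherever they appear. A pilot would matter only if you wanted to justify restricting yourself to the dome, which would otherwise miss those organoids and lower both counts and recovery.

1. At plating, image wall to wall at 4×, covering the floor and the depth of the dome. Record the dome outline and any aggregates already present.

2. Repeat the scan weekly. Look for small organoids outside from about two weeks, growing larger and more numerous. Inside, expect a web of cells by about three weeks, which often contracts into a dense cluster at about four. That timetable comes from just one culture, so your donor may take longer.

3. Feed two or three times a week. Draw the medium gently from a clear spot, and inspect it for organoids before you discard it.

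4. Keep separate counts of outside organoids, any inside organoids and dense clusters. Use one size threshold throughout, and exclude the aggregates you recorded at plating.

5. Allow five to nine weeks before the first passage. At harvest, save the medium and rinse the surrounding floor into the same tube before dissolving the dome. Then rescan the well and collect anything left behind.

6. Keep the dense cluster along with the organoids. Although it looks different, it expresses similar markers and contains scattered chromaffin cells.

7. Dissociate both fractions with Accutase, adding collagenase if needed. Pool the cells, add Y-27632, and replate in domes with 40% conditioned and 60% fresh medium.

Put all of your tissue into the real cultures, and handle the whole well from the first day.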